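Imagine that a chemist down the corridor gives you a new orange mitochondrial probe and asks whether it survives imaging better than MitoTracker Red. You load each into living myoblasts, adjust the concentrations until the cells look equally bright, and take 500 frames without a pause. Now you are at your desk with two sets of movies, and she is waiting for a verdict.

Measure brightness inside the mitochondria, finding them anew in every frame with an automatic threshold that you check by eye. Subtract background, normalize to the start, and draw that curve next to the one for the entire cell. Why both? Because light-stressed mitochondria can lose their probe to the endoplasmic reticulum, where it still emits. The cell may hold steady, or even brighten, while the structures you care about fade, and that can reverse your verdict. Base your answer on the mitochondrial curve, then tell her separately about stray staining and swelling.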